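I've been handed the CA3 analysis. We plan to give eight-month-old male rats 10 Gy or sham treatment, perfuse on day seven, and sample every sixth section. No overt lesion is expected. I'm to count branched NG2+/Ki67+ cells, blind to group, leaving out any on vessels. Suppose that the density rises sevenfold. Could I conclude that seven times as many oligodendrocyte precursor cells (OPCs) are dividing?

I'd be naming cells from a single antigen after changing the state of their tissue. Lineages share antigens, and a treatment can bring forward a population too scarce to have mattered before. I remember that in cold-exposed mouse brown fat, dendritic cells carry the macrophage marker F4/80 and probably account for most apparent macrophage division.

For me, the candidates are microglia. Dividing ones increase about eightfold at this age, dose and time, and can label for NG2 while keeping their branches, even in intact tissue. Skipping vessels only removes pericytes. OPCs do respond, but sevenfold would probably overstate it, and I can't tell by how much.

So I could claim only more proliferating NG2+ cells until I've excluded Iba1+ microglia. I'll add Iba1 to the same sections and inspect each nucleus at 0.5 µm confocal steps. For each group I'll measure c, the Iba1+ fraction of NG2+/Ki67+ cells. The fold change I report for presumptive OPCs will be the pooled value × (1 − c_treated)/(1 − c_sham).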